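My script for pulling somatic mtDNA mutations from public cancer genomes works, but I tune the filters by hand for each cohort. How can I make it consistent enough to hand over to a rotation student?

I'd freeze one default filter set in a config file and turn your manual adjustments into rules.

1. Start with base and mapping quality of at least 30, depth of 100 in both samples, allele fraction above 5%, and ten supporting reads spanning both strands. Require under 1% in the normal.
2. Estimate site-specific noise from each cohort's normals and require calls to exceed it, which replaces most hand tuning.
3. Fix the reference (rCRS), homopolymer mask, NUMT handling and contamination check (Haplocheck).
4. Wrap it in Snakemake or Nextflow with pinned versions, reporting burden, substitution spectrum and losses per filter.
5. Lower the 5% cutoff only if each added fraction bin matches the spectrum above it. Systematic errors, such as excess T>G, can survive even deep coverage.
6. Keep a curated cohort as a regression test.

Have the student reproduce that cohort using only the README. Wherever they get stuck, you've left a decision undocumented.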